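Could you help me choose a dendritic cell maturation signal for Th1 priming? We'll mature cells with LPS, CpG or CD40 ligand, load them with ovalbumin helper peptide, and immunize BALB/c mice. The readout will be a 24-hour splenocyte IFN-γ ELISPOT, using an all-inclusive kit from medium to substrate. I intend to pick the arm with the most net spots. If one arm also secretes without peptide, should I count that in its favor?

Give it no credit for that. A kit's proprietary medium can raise no-peptide counts in one immunization group while the others stay quiet, so the pattern does not prove activation in the animal. Net counts could also demote your best signal, if the same cells make spots with and without peptide.

1. Freeze spare splenocytes and inspect background mouse by mouse. If it is uniformly low, rank the arms as planned.
2. Otherwise, rerun high- and low-background mice in both kit medium and serum-free RPMI containing 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin.
3. Give 400,000 cells per well 24 hours with 20 µg/mL helper peptide, irrelevant peptide, nothing, or a positive control.
4. Background persisting in both media calls for investigating handling and in vivo activation, while its absence from both points to freezing or the first run. Lost recall calls for checking viability and positive controls.

If RPMI alone clears the background and preserves recall, assay all three arms in it, and choose the signal with the strongest peptide-specific response there.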